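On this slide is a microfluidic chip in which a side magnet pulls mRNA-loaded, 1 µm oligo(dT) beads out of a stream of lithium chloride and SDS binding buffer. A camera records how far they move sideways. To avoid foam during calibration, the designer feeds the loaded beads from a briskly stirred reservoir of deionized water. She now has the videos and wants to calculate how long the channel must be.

Her channel could come out too short. We expect low salt to keep charged particles apart, but these loaded beads can gather into clumps of about 3–6 µm after minutes in stirred water, with larger clumps at higher concentrations. In high-salt SDS buffer they remain around 1.1 µm, and single beads cross the channel more slowly. She should recalibrate in binding buffer, probe-sonicate the feed, and size reservoir samples immediately and every five minutes. Bead types may differ, so she should confirm singles by microscopy, then set the length from their speed.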